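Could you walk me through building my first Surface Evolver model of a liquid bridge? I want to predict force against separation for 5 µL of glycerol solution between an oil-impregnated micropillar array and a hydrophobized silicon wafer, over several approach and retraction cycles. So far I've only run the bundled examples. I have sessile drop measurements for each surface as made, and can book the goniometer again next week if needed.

Start with a bridge at fixed contact angles, validate it, then add hysteresis.

- Adapt the bundled mound example, adding a second plane at z = gap and its contact energy and volume integrals. Treat the infused array as flat.
- Use millimetres, with volume 5 and tension in mN/m, so forces come out in µN. Contact energy per area is minus tension times cos θ.
- Refine and iterate until the energy settles, then step the gap by about 20 µm. Attractive force is dE/dh at fixed volume.
- Check without gravity at 90° on both plates, where a cylinder gives a force of π times radius times tension. Then add gravity.
- For cycles, pin each contact line until it reaches its advancing or receding angle, then let it slide. Fixed angles alone give no loop.

Do book the goniometer, because your as-made angles may only describe first contact. Oil can cloak the drop and, if it only partly wets the wafer, form a pinning ridge there. The wafer's angle can then sweep well beyond its clean range without plateaus, while the infused end slides. So measure advancing and receding angles with your solution on both surfaces, then on the wafer after several bridge cycles. Measure the tension of an oil-exposed pendant drop too, and record humidity, since glycerol solutions exchange water with air.

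Run clean and oil-exposed inputs. If oil widens the wafer's range, film a bridge and use its measured angle at each gap in each direction, or pin that footprint at its measured radius. If everything stays axisymmetric, a Young-Laplace solver is faster and makes a good cross-check.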